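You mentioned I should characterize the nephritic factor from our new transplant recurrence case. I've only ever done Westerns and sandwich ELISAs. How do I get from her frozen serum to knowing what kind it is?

Purify her IgG, then test which convertase it stabilizes and how properdin affects that. Thaw the serum once on ice, aliquot it, and put about 100 µL over a protein G spin column, neutralizing immediately and exchanging into assay buffer. Use a sample from before plasma exchange if possible, and check for eculizumab, which copurifies and blocks lysis.

The easiest start for you is a plate decay assay. Coat C3b at about 5 µg/mL, then add factors B and D in magnesium-containing buffer, with and without properdin. Include her IgG at roughly 100 and 500 µg/mL. Wash, allow 0, 15, 30 and 60 minutes of decay, and detect the remaining Bb. Run healthy IgG and a known positive alongside, comparing each with its own time zero.

Slower decay than with healthy IgG in both conditions suggests classic, properdin-independent C3NeF. Stabilization mainly without properdin suggests the properdin-inhibited type, whose clinical relevance is unknown. Titrate properdin before choosing between them, because inhibited antibodies can still bind at low concentrations. Stabilization only with properdin suggests the properdin-dependent type, which overlaps with C5NeF, although that label needs a C5 convertase assay. Low C3 with high plasma sC5b-9 would support it.

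Have a complement reference laboratory confirm the subtype by hemolytic assay with and without properdin, since whole serum alone can miss the inhibited type, and send them an untouched aliquot. If your plate is negative, ask for C4NeF and antibodies to factors H and B too. With no positive control available, I would send it out from the start.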